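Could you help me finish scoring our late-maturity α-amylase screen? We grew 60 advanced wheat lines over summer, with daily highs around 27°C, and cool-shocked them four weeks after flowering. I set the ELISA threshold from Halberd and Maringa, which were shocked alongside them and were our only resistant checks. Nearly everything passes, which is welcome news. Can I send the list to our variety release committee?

Please hold the list. Those tall checks rely on 7B (LMA-1) resistance and can produce the enzyme after a summer shock, so your threshold may be too generous. Heat alone damps expression in semi-dwarfs, but heat followed by cold can boost it and shuffle the rankings. I would rerun as follows.

1. Most importantly, add Hartog and Janz, which usually remain low when shocked.
2. Include susceptible lines of both heights, and give every check replicated shocked and unshocked pots. Keep your timing and log the temperature drop.
3. Accept the run only when shocking leaves Hartog and Janz nearly unchanged and puts the susceptibles well above them.
4. Take log optical densities from shocked Hartog and Janz, and set the threshold three standard deviations above their mean. Validate that working rule on lines you know.
5. Retest marginal tall failures. Give lines that fail only in summer an unshocked test with 22–23°C days and 15°C nights.

Not every lab sees this problem, so keep Halberd and Maringa, outside the threshold, and measure how far shocking lifts them.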